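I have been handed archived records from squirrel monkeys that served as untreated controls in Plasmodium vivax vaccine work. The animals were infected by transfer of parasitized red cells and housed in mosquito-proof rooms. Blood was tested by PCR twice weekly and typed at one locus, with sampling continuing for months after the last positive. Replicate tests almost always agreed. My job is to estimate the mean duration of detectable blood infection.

I should fit the ordinary duration model, allow for missed detections, and report the mean with its two-sided interval.

Seeing vivax and one locus did make me pause. When relapses can carry the same allele, a model tends to break long infections into short pieces, and its answer is only a floor. But dormant liver stages come from sporozoites, and these animals received only infected red cells. They cannot relapse. I will therefore leave relapse out of the model, and I have no reason to attach that warning to my estimate.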